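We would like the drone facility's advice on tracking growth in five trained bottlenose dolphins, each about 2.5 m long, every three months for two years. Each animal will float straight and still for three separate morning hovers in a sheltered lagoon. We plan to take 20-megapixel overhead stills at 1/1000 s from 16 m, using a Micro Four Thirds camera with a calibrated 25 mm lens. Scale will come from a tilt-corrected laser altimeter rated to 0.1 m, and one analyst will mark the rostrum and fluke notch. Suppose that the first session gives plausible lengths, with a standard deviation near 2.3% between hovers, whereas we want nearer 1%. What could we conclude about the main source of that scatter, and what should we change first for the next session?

A 2.3% scatter on 250 cm is 0.023 × 250 = 5.8 cm, so the question is what could vary that much between hovers.

Resolution is an unlikely cause. With a sensor 17.3 mm and about 5,200 pixels wide, each pixel covers (17.3/5,200) × (16,000/25) = 2.1 mm. Your analyst would need to be inconsistent by 58/2.1, or about 28 pixels, which is implausible with visible landmarks. The fast shutter disposes of blur, calibration handles distortion, and tilt is already corrected.

Posture could matter, since drooping flukes are hard to see from above. However, shortening an animal by even 2.3% takes about 12 degrees of whole-body pitch (cos 12° = 0.978) or substantial arching, which fits poorly with dolphins floating straight and still.

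The altimeter seems cleared too, since 0.1/16 is only 0.6%, and explaining all the scatter requires height errors of 0.023 × 16 = 0.37 m. But such ratings generally describe solid, diffusely reflecting targets. Calm water can reflect the beam away from the receiver, giving weak, missing or stale readings. The shelter that steadies your animals may therefore worsen the ranging, while still leaving plausible lengths. Flying lower could even backfire, because any fixed height error becomes proportionally larger.

The first session therefore cannot establish the source, but my leading suspect, with moderate confidence, is laser ranging over water. I would first float a rigid, measured bar about 2 m long beside each dolphin, level with its back, and take scale from that. Keep everything else unchanged and calculate lengths from the same frames using both scales.

I expect the bar to bring scatter nearer 1%. If its altimeter-derived length rises and falls with the dolphin's, scale is the culprit. If it stays steady while the dolphin's varies, look next at posture and fluke submersion.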